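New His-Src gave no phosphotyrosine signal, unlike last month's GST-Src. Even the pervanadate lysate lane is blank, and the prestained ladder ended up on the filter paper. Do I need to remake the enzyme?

No, this points to a failed transfer, so the blot says nothing about your Src. Most likely the stack or leads were reversed. If the ladder is on the paper behind the gel, that confirms it. If it is beyond the membrane, shorten the transfer and check that PVDF was wetted in methanol.

Rerun leftover samples with the membrane on the positive side of the gel, at about 100 V for an hour in a cold wet tank. Include GST-Src and the pervanadate lysate, check with Ponceau, then block in BSA rather than milk.

Only if those controls work and His-Src stays blank should you suspect the prep. In that case, check it on a Coomassie gel and retry with fresh MgATP before remaking it.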